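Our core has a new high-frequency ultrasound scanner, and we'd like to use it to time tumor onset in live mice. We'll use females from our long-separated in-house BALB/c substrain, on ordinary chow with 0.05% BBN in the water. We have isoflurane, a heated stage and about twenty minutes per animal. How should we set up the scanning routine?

Best answer. With imaging, onset means the first lesion inside the area you chose to watch. Since host background and sex can change where and when a carcinogen acts, a routine copied from another model can keep returning clean scans while disease advances outside the frame.

The obvious routine for BBN is to scan the bladder, starting late for females. In your animals that could put onset far too late, or label dying mice tumor-free.

BALB/c females given this dose on chow usually develop carcinoma in the renal pelvis or ureter, and much less often in the bladder. Invasion can begin by eight weeks, and these tumors probably account for the frequent losses before week 20. The reason is unknown, so treat your substrain as suspect until you've piloted it.

Take baseline images, then scan both kidneys, the ureters where visible, and the bladder from week four, recording weight and any hematuria too. Look for masses and pelvic dilation, but don't treat an undilated kidney as negative, since a tumor needn't block the flow. End the pilot around week 17 and section both pelves, both entire ureters and the bladder from all mice, early deaths included. That should show which sites your substrain favors and what the scanner misses.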